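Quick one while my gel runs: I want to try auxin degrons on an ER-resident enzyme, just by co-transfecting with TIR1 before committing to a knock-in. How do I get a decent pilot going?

Use AID2, meaning OsTIR1(F74G), a mini-AID tag and 5-Ph-IAA, because it has much less basal degradation than the original system. The crucial point is that the degron must face the cytosol. If your enzyme is entirely luminal, TIR1 can't reach it, and I'd use inducible knockdown instead.

Put mini-AID plus an epitope or GFP on a cytosolic end with a short flexible linker, taking care not to mask a C-terminal dilysine retrieval signal or disrupt a tail anchor. In a 12-well of 293T cells, try 50 to 100 ng target and 300 to 400 ng TIR1, made up to 1 µg with empty vector. Keep target expression low, ideally with a modest promoter, so that degradation can keep up.

After 24 hours, add 1 µM 5-Ph-IAA and harvest at 0, 1, 3 and 6 hours for a western. Include vehicle, a well without TIR1, and cytosolic mini-AID-GFP as a positive control. Check that the fusion still localizes to the ER.

If the control doesn't disappear, check TIR1 expression and the ligand. If only your enzyme resists, lower its DNA, then move the tag or lengthen the linker. Partial loss is encouraging in a transient, since high expressers dominate the blot, but confirm that the tagged enzyme is active before making the knock-in.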